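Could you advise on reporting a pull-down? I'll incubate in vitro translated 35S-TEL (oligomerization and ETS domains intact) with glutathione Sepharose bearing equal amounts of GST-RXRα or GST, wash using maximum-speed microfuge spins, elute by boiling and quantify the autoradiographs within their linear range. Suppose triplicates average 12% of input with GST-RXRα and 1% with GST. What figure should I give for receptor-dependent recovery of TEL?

The main thing to consider is whether TEL could reach the pellet without binding the receptor. Its oligomerization domain lets it self-associate, and maximum-speed spins could bring down large aggregates with the beads. However, that would happen equally in the GST tubes, which receive the same translation mix and spins. Your 1% therefore caps sedimentation and sticking to beads or GST combined. To explain 12%, this background would have to be about twelve times greater with the fusion, and nothing you describe suggests that.

Oligomerization could also let one bound TEL molecule bring others along, and the ETS domain could permit bridging to RXRα through template DNA in the translation mix. Either would still be recovery that depends on the receptor, so neither changes your figure. They matter only if you want to claim direct binding, an affinity or a stoichiometry. A nuclease or ethidium bromide control would address DNA bridging, while direct contact would need purified proteins.

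I would report receptor-dependent recovery as about 11% of input, which is 12% with GST-RXRα minus 1% with GST. Give both raw values and the spread of the background-subtracted triplicates, making sure the input lane is scaled for the fraction loaded. You can also mention the roughly twelvefold enrichment over GST, although the difference is the more stable number because the ratio depends on a faint band.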